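Biological off switches seldom reach zero, and a responsive system can make a great deal of what gets through.

Plant cells can be given a gene for making the growth hormone auxin, supposedly silent until an inducer is added. Its background expression alone can encourage growth into callus tissue. Measured against that already stimulated baseline, induction seems useless or even harmful.

The yeast Pichia can be made to secrete a protein on receiving methanol. On colony blots, strong producers may stain fully without any, probably because a dribble of protein builds up until the stain can get no darker. The first supposed blank is really a low dose, and the second probably is too.

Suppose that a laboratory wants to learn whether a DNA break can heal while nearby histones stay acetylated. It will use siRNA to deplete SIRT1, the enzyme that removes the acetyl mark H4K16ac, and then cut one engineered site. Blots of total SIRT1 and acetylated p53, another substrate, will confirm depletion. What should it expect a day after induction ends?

This plan also uses a lowered amount as a blank, in a place where a little could go far. Surviving SIRT1 is the background expression, and the break gathers it much as the blot gathers protein. However persuasive the whole-cell results, substantial SIRT1 can reach the site, probably because it takes so few molecules. The timing is particular to this system: the enzyme can arrive late, with acetylation staying high for around 16 hours and falling by 24. Repair may well look normal, without the intended condition having been maintained.

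The laboratory should track both SIRT1 and H4K16ac beside the cut by chromatin immunoprecipitation, which reports what is bound to a chosen stretch of DNA. It needs samples before induction, at its end, and 4, 16 and 24 hours on, alongside cells given control siRNA. If the enzyme turns up and the mark fades, it should try a knockout or inhibitor and check the site again before interpreting repair.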